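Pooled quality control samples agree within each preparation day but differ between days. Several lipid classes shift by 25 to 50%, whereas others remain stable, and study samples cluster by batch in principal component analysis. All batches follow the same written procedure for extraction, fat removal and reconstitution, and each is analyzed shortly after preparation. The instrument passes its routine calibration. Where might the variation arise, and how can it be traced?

The likeliest source is the fat removal step. If it is a solvent partition, such as hexane against methanol, small daily differences in water content, temperature or solvent ratio change how much of each class is discarded with the fat. Ceramides, diacylglycerols and sterols are particularly sensitive, while most phospholipids barely move. With hexane and methanol, just a few percent of water pushes much of the ceramide into the hexane, so suspect water if ceramides shift together while hexosylceramides and phosphatidylcholine hold steady. Dry extracts to a consistent endpoint, measure solvents freshly, especially any added water, and fix the temperature and transfer volume.

Reconstitution comes next, because overdried films and weak or cold solvent leave the most hydrophobic lipids undissolved. Standardize the drying and mixing, for example with a one-minute vortex and five minutes of sonication at room temperature. The instrument also remains a candidate, since preparation day and analysis day coincide, and calibration does not test source cleanliness or adduct ratios. Finally, a steady trend with rising lysolipids would suggest an aging QC pool, which calls for single-use aliquots at −80 °C.

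The quickest test is to reinject retained QC extracts from several days in one randomized sequence. If the differences disappear, look at the source, mobile phases and column. If they persist, preparation is implicated, provided the extracts stored well. Also plot raw internal standard areas by day, since a step change often matches a new bottle, standard mix or operator.

To locate the step, spike labeled standards into triplicate QC aliquots before extraction, before fat removal, before final drying or into the finished extract. Repeat on three days and analyze everything together, including the discarded fat fractions. The interval where recovery varies is the one to tighten.

For future batches, add at least one internal standard per class before extraction, include three to five QCs, and balance study groups across days. Existing data can often be rescued by scaling each lipid to its batch QC median, checked against replicates not used in the correction. If study group and batch coincide, re-extract a balanced subset to confirm the findings.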